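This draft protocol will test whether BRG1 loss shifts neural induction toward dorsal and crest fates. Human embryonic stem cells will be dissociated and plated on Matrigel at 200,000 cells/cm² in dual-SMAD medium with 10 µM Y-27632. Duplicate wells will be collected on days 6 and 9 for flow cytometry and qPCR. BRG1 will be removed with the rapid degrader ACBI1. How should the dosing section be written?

The draft opens at the moment cells are pushed toward a new identity, leaving no room to take anything away beforehand. A factor withdrawn only then can still shape the first response, either directly as it dwindles or through conditions it has already set up.

Anyone following this text would naturally add ACBI1 at plating. Crest and dorsal markers would then stay at baseline, probably because BRG1 or its imprint on chromatin survives into early induction, and a real role would be overlooked. The protocol needs to begin a day earlier, regardless of how rapidly the degrader works:

1. On day −1, add 0.5 µM ACBI1 or matched DMSO in pluripotency medium.
2. On day 0, confirm in parallel wells that BRG1 is lost and OCT4 and NANOG are retained.
3. Plate with compound and replace it daily until day 9. Treat this arm against DMSO as the primary comparison.
4. To find how late treatment can begin, start further arms on days 0, 1, 2 and 3, and dose to the end.
5. To find how soon it can stop, wash pretreated arms out on those same days, confirming BRG1 recovery within 24 hours.
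6. Gate SOX2, PAX6 and NGFR jointly, measure PAX3 and MSX1, and adopt the shortest window that matches continuous dosing for your readout.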